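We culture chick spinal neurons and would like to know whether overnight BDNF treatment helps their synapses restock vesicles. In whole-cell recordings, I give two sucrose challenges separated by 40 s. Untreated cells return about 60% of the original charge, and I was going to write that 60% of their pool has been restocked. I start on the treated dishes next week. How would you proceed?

Your 60% may understate restocking, because sucrose can worsen electrical access and so diminish the second response. Resistance might double, though that is a tentative guide for chick cells. Measure it right before each challenge by dividing a 5 mV test step by the height of its current spike. Do this in fresh untreated dishes alongside the treated ones. Provided both groups show similar resistance increases and similarly sized responses, you can say whether BDNF improves recovery relative to controls. Drop the claim about the absolute share restocked.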